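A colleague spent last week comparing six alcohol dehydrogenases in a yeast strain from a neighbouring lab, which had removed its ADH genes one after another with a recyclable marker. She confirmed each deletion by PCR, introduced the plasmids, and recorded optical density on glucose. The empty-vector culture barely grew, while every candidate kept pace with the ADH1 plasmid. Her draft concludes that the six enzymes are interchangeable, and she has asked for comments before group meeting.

The conclusion is premature. A background defect could hold every transformant, including the ADH1 control, to one slow rate, and PCR at the deleted loci would miss it. She should rerun her controls beside the wild-type parent in identical medium and calculate µ(ADH1 rescue)/µ(wild type), where µ is the exponential slope of ln(OD) over time. A ratio far below one, together with this clustering, calls for remaking only the necessary deletions with Cas9 in healthy yeast. She should then recheck the ratio and compare all six again.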